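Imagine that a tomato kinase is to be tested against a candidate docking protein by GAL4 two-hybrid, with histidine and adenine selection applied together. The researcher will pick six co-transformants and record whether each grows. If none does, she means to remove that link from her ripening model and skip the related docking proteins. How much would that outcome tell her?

Each independent colony responds with some probability p. It fails with probability 1 − p, so n colonies all fail with probability (1 − p)^n.

Using six assumes that binding makes p large. Yet fly BEAF-32B and Pbro bind while giving p of only 0.05–0.10, for which six blanks occur about half to three quarters of the time.

To hold that risk to 5%, require n ≥ ln(0.05)/ln(1 − p). At p = 0.05, this gives 59. Responders must also be distinguished from background, so use about 100 separate colonies, equal numbers of both empty-vector controls, and Fisher's exact test. If a minority emerges, scoring its size in 50–100 colonies per related pair is worth trying first.

If none responds, solving (1 − p)^n = 0.05 gives an upper bound near 3/n. She could then write "not detected in 100 colonies, with a responding fraction below about 3% at 95% confidence". Claiming that the proteins cannot bind, or that tomato pairs must behave like the fly pair, would overreach. She should keep the link open until she has that count.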